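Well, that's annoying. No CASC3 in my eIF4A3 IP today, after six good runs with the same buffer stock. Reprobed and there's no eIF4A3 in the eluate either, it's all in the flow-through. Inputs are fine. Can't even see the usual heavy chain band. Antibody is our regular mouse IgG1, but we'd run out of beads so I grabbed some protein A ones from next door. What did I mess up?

It's almost certainly the protein A beads. Mouse IgG1 binds protein A poorly in ordinary IP buffers, so the antibody stayed in the flow-through, taking eIF4A3 and CASC3 with it. The missing heavy chain is the giveaway, and your usual beads were probably protein G or A/G.

Repeat with protein G or anti-mouse IgG beads, using your normal amounts (typically 2 to 5 µg of antibody and 25 µl of slurry). There's no reason to change the buffer.

If today's flow-through has stayed cold and isn't in sample buffer, you may be able to rescue it. It should still contain the immune complexes, so add protein G beads, rotate for one to two hours at 4 °C and wash as usual. Use fresh lysate for anything quantitative, since some CASC3 may have dissociated.

If protein A is all you can get, preload the beads with about 5 to 10 µg of unconjugated rabbit anti-mouse IgG for 30 to 60 minutes and rinse before use. Rabbit IgG binds protein A well and will bridge to your antibody, though you may see more heavy chain background.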